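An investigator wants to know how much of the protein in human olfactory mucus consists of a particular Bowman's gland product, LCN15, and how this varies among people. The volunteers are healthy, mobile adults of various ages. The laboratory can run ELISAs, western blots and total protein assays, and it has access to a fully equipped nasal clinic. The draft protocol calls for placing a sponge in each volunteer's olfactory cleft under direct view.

**Question 1. Is the drafted collection the best choice for this measurement?**

No. A small head-down saline lavage is the better default. Its fluid is much more dilute, but you can expect on the order of ten times more LCN15 per unit protein. Olfactory mucosa occurs in patches deep within a narrow cleft. Pooled saline can probably reach these patches, while a sponge mainly soaks up respiratory mucus that swells the denominator. Leaked plasma or target retained in the sponge might also play a part. Seeing the sponge in position and recovering ample protein therefore cannot tell you which tissue supplied the sample.

**Question 2. How should the sample be collected and measured?**

Ask the volunteer to kneel face down and rest their forehead on the floor. Put 1 mL of saline, warmed to 37°C, into one nostril, and have them stay still for one minute. Catch the outflow in a tube when they stand. Freeze it at once in liquid nitrogen and store it at −80°C. An upright or large rinse cannot be assumed to work equally well.

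Measure total protein, then start at about 2.5 µg/mL for ELISA or 2 µg per western lane, refining with a dilution series. Divide LCN15 concentration by total protein concentration to remove the effect of the saline. Include age in comparisons, because the ratio tends to be lower in older people even when smell is normal.

**Question 3. How can the investigator verify the sample's source?**

Obtain respiratory mucus by leaving a sponge in the nostril for ten minutes, and apply this formula.

Enrichment = (LCN15 ÷ total protein in the sample) ÷ (LCN15 ÷ total protein in respiratory mucus).

A good lavage should be enriched by several tens of times, and posture is the first thing to examine if it is not. The supporting evidence is slight and the explanation is untested. For any other protein, try both methods in opposite nostrils and let enrichment decide.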